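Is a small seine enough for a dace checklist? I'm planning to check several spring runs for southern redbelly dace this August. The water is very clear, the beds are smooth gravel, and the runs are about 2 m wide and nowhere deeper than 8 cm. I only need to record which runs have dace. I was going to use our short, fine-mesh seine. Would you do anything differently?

Your net is a reasonable choice. Small seines lose out in clear, spring-influenced streams with enough depth for snorkeling, which typically finds open-water minnows two to three times as often. That advantage narrows at sites averaging under about 0.4 m, and your runs, at 8 cm or less throughout, are too shallow to snorkel at all. Clear water doesn't change that, so capture is the right approach. Go ahead and seine, keeping the lead line on the gravel, and record any run without a catch as "not detected."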